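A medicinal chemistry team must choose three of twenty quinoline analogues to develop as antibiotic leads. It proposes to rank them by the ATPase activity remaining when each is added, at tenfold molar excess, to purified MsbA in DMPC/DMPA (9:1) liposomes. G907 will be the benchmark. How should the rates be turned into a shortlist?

Each rate reflects compound, dose and lipids together. Dividing by the solvent control gives

f(dose, lipids) = rate(dose, lipids) / rate(0, lipids).

This cancels baseline activity but leaves any lipid effect on sensitivity. G907 lowers f at tenfold excess in POPE/POPG (4:1), yet needs roughly 300-fold to lower it substantially in DMPC/DMPA. Its analogues may or may not do likewise, so f near one cannot justify rejection.

Therefore measure f at 10-, 100- and 300-fold in both mixtures, fixing lipid-to-protein ratio, temperature and preincubation. If POPE/POPG responds at much lower doses, build the shortlist there.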